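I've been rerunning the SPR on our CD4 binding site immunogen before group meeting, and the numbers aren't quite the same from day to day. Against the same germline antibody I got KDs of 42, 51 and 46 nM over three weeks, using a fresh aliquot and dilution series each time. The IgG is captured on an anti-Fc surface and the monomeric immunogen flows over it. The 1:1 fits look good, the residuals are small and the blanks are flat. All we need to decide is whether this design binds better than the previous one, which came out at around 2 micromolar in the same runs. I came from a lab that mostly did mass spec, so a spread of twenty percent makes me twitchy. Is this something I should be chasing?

No, that's good reproducibility for SPR, and your decision is clear. The three values average 46 nM with a standard deviation of about 4.5 nM, a CV of roughly 10%. Against 2 micromolar in the same runs, the new design binds about 40 times more tightly, and even your weakest result gives a 39-fold improvement.

A KD is a fitted quantity, so its precision is closer to that of quantitation by mass spec than to mass accuracy. The fitted on-rate depends directly on the analyte concentration you enter, which means a few percent from pipetting or from the active fraction of an aliquot passes straight into the answer. Small differences in the surface and referencing add a little more. Day-to-day differences of 20% are routine.

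Your setup also covers the things that would usually worry me. Flowing monomer over captured IgG avoids avidity, the fits and blanks are clean, and running both designs together makes the comparison fair. The 2 micromolar figure may be the less precise one, particularly if your top concentration wasn't several times higher than that, so I'd keep calling it approximate. That won't change the ranking.

For group meeting, report it as "KD 46 ± 5 nM (mean ± SD, three independent runs), compared with approximately 2 µM for the previous design, an improvement of about 40-fold." Show a representative sensorgram with its fit for each design, and plot the individual KDs on a log axis, where the scatter will look as small as it is. If the old design's kinetics are well resolved, add the on- and off-rates, since someone will probably ask where the gain came from. You don't need another run.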